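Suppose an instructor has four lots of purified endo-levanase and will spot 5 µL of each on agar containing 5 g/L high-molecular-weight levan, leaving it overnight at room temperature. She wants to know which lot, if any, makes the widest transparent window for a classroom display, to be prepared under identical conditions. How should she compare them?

The usual worry, that enzyme may stay trapped inside cells, does not arise with purified preparations.

A subtler issue is that a plate's appearance reflects more than whether a reaction has occurred. Signals with an added requirement can conceal real activity, as when biotin labelling misses a protein's true neighbour because that neighbour takes up the label poorly. On levan agar, active endo-levanase can produce cloudiness, with clearing probably awaiting further digestion. A search for active lots could therefore go wrong by counting only clear zones.

That error requires clearing to be standing in for something else. Here the transparent window is itself the desired product. A lot that only clouds the agar may well be active, but it still cannot make the display.

She should simply spot the lots on replicate plates, measure the clear diameters next morning, and choose the lot with the largest mean.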